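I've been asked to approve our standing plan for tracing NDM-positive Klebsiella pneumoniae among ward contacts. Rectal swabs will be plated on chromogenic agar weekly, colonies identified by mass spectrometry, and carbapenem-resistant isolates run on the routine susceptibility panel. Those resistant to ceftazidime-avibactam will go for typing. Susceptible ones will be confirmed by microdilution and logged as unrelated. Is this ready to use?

The last branch bothers me. We want to follow a gene, yet we discard isolates according to what its product accomplishes in a test well. A protein's performance depends on what the well supplies, so an intact one can look like none at all. Retesting under similar conditions gives me little protection.

NDM runs on zinc, and both our methods may provide too little for some producers to appear resistant. Passing quality control wouldn't warn me. We would log a colonised contact as unrelated, lose a link in the chain, and perhaps declare transmission over too soon. I can't assume that this is rare, either. Depending on the collection, up to about a quarter of NDM-positive K. pneumoniae test susceptible, though the reason for the highest rates is unknown.

I won't approve it yet, because confirmed ceftazidime-avibactam susceptibility doesn't rule out NDM. Every carbapenem-resistant isolate will get PCR for NDM, VIM and IMP, and every NDM carrier will go for typing whatever its MIC. For susceptible carriers, I'll flag the result to the ward team as unreliable and request EDTA-modified carbapenem inactivation. An active enzyme would justify investigating zinc, while an inactive one would send me to the sequence to look for a truncation.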